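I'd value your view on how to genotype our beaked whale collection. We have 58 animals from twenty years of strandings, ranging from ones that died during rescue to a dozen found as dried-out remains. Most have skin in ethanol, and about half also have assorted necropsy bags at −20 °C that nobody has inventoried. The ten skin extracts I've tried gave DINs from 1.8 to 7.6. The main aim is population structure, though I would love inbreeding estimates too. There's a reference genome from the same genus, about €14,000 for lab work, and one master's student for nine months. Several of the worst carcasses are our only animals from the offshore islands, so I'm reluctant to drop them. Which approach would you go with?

I'd use low-coverage whole-genome sequencing, which tolerates degraded DNA and makes good use of your reference. RADseq would lose loci in the very island animals you need.

Aim for 3 to 4x, analysed with ANGSD and PCAngsd, then take about eight good samples to 15x for heterozygosity and runs of homozygosity. That is roughly 800 Gb of usable data. Subject to quotes, allow €4,000 for extractions and libraries, €1,000 for screening, €7,000 for sequencing and €2,000 in reserve.

Have the student inventory those bags first, since frozen muscle may beat the skin, even from the dried remains. Deep muscle is sheltered from sun and weather and can keep longer DNA, though yields are low, so allow several extractions. This isn't consistent even in dolphins and may not hold for beaked whales, so compare both tissues from a few animals on DIN and whale DNA content. For dried remains without usable muscle, track down ear bones or teeth, including in museums, and have an ancient DNA lab make single-stranded libraries. Screen every library at a few million reads and pool by whale DNA content, aiming to have data by month five.

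Your main risk is that damage mimics island structure. Check that results hold using only transversions and equal depth, and treat inbreeding estimates from poor samples cautiously.

If key animals have under about 10% whale DNA, switch to capturing a few thousand SNPs across the collection. You'd keep the structure analysis but lose most of the resolution on inbreeding.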